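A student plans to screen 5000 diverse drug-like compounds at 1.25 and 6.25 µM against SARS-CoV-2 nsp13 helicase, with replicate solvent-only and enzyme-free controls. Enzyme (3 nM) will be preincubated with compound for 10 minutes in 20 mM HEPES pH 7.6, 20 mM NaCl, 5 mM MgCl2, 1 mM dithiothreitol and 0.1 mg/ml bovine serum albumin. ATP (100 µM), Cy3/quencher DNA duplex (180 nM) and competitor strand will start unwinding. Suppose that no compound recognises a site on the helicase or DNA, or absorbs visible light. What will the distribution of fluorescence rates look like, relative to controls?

The rate reports how quickly Cy3 separates from its quencher. With specific binding and visible absorbance excluded, it is tempting to expect every compound to match the solvent controls. However, a compound can remove active enzyme without recognising any site on it.

Some hydrophobic drug-like molecules form colloidal particles at micromolar concentrations, and these adsorb and inactivate proteins. The conditions allow this, since there is no detergent, only 3 nM helicase, and a 10-minute preincubation. Against that, the doses are modest, and the albumin, at about 1.5 µM, is in 500-fold molar excess over helicase and competes for particle surfaces. This should suppress many weak aggregators, but 0.1 mg/ml does not reliably protect against strong ones. Even if only 0.2% of the library escaped that protection, there would be ten convincing hits in a screen with no true ligands.

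Nonspecific chemistry could add a few more. Nsp13 has cysteine-rich zinc-binding regions, which electrophiles or peroxide from redox cycling could damage. Dithiothreitol scavenges many electrophiles, although it can also fuel redox cycling. In an ordinary drug-like library, this is probably the smaller contribution.

The likeliest distribution is therefore a large peak at the solvent-control rate, with a small but real tail towards the enzyme-free baseline and no matching tail of faster rates. As a rough estimate, the tail will contain several to a few tens of compounds at 6.25 µM and fewer at 1.25 µM. These can be reproducible and dose-dependent, and neither control will expose them. The student should add about 0.01% Triton X-100 or Tween-20, after checking that the enzyme tolerates it, and retest hits with and without detergent. Inhibition that disappears with detergent indicates aggregation, while survivors should be checked with catalase and against an unrelated enzyme.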